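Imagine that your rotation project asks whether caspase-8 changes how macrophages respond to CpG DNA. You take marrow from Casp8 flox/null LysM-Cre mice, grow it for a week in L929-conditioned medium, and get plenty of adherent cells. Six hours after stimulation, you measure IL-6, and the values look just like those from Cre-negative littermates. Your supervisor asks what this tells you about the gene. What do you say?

Say that you may have measured cells that kept it. When one excision is enough, progenitors may lose caspase-8 too soon and die, so escapers take over. Start again with flox/flox LysM-Cre marrow, where loss may come later, and feed it 100 ng/mL recombinant M-CSF. You can get knockouts this way without necrostatin-1 or Ripk3 deletion, both of which blunt your phenotype. Now, the timing is a hypothesis, and laboratories get differing results. So check your yield, and prove deletion in the finished macrophages by PCR and immunoblot.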